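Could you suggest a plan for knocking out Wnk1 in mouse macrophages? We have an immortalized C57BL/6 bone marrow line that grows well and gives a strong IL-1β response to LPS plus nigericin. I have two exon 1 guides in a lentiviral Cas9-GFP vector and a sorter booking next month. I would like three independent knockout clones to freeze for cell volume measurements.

Switch to a parent line deficient in ASC, NLRP3 or caspase-1 before you transduce. Your IL-1β response shows an intact inflammasome, and that pathway appears to eliminate WNK1-null cells during cloning, leaving wild types and heterozygotes. Volume measurements rarely need it. In the deficient background, sort GFP-positive cells and check 30–40 clones by sequencing and blotting, expecting about a fifth to be knockouts. That estimate rests on limited evidence, so revise it after your first screen. Should you need IL-1β readouts too, use Cre deletion in floxed cells and skip cloning.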